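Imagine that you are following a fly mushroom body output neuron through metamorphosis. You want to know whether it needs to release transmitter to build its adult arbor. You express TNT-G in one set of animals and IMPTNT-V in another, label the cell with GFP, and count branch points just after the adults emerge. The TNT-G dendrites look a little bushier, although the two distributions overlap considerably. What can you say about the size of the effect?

A difference between two groups leaves out whatever change they share. Here they may well share some, because the supposedly inactive toxin can itself alter branching slightly, perhaps through lingering activity. If it carries your control a third of the way toward the toxin phenotype, you see only two thirds of the effect. You would still notice a tripled arbor, but you could miss one that is just a little bushier.

So grow three matched sets of flies together, with the third expressing only the reporter. Keep dendrites apart from terminals, and make sure brightness is not fooling you. Then ask three questions, putting a confidence interval on each answer. How far is active toxin from reporter alone? That is your total change. How far is inactivated toxin from reporter alone? That is what you were subtracting unawares. How far apart are the toxins? That is the active form's additional effect.

We have little evidence about how widely this control misbehaves, and no universal correction. Your third group tells you whether it happens in your cell.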